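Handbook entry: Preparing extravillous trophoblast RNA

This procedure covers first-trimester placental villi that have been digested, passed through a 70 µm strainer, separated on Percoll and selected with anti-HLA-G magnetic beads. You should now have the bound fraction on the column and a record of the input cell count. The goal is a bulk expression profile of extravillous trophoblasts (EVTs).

1. Elute in about 1 mL cold buffer, but postpone lysis. Weakly HLA-G-positive syncytiotrophoblast fragments can survive all the preceding steps and inflate hormone transcripts.
2. Inspect a Hoechst-stained aliquot by bright field and fluorescence, counting and measuring several hundred objects. EVTs are small and mononucleated, whereas fragments span roughly 25–80 µm and contain several nuclei.
3. Spread the suspension thinly and remove the large bodies with a micropipette under the microscope. This step matters most, because each fragment may carry many cells' worth of RNA. Save some as a reference.
4. Recount to verify removal. Zero fragments among 600 objects means less than about 0.5%, with 95% confidence.
5. Spin at 300 × g for 5 minutes at 4°C, wash in 1 mL cold PBS, spin again and aspirate. Lyse immediately to protect the RNA.
6. Confirm identity by high HLA-G and MMP2, with CGB-family expression far below the reference.

Evidence on fragment abundance is limited, so inspect every preparation and validate these volumes locally.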